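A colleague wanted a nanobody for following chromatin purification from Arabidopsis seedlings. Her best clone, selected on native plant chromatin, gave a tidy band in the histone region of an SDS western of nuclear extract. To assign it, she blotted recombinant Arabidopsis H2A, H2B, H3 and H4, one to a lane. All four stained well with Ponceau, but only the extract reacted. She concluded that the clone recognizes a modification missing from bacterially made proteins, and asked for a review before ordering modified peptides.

The order should wait, because her blot never tested histones in combination. A nanobody can give a clean band yet bind only the H2A–H2B dimer, probably because overlapping partners reassociate on the membrane as SDS washes out. Her extract lane could allow this, whereas her recombinant lanes could not.

The essential change is to load natural partners together. On a 15-well gel, she should put ladder in lane 1, extract in 2, and H2A, H3, H2B and H4 in 3–6, an order that stops spillover from uniting partners. H2A plus H2B goes in 8, H3 plus H4 in 9, and all four in 10. Lanes 13–15 take ladder, extract and all four again, and spare wells take sample buffer.

Preassembled complexes are best, although equimolar mixtures will serve. She can start at 0.5–1 µg per histone, adjust against the histone staining in a reactive extract load, and keep each amount identical alone and mixed. Gel and transfer conditions should stay unchanged, since sharper separation might reduce overlap. After Ponceau staining, she should cut through lane 13, probe lanes 1–12 with nanobody, and give the remainder only detection reagents.

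A histone that reacts alone is sufficient for binding. A reactive pair with blank components indicates partner dependence. If only the full mixture reacts, she should omit each histone in turn.

Two checks follow. For an overlay, she should blot each partner separately, incubate replicate strips with the soluble partner or buffer, wash, and probe. Signal should require the partner. For ELISA, she should coat serial dilutions from about 10 µg/mL of single histones, H2A–H2B dimers, H3–H4 tetramers and nucleosomes, including an irrelevant nanobody and conventional histone antibodies to verify that unreactive subunits are present.

The evidence for this behavior comes from one nanobody, so her explanation may still hold. Modifications, variants and other proteins become the priority if assembled complexes also fail.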